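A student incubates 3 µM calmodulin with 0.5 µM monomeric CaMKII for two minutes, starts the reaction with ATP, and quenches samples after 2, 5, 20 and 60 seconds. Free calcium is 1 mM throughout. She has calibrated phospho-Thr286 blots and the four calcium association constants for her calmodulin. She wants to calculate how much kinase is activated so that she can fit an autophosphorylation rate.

The blot signal comes from calmodulin-bound subunits phosphorylating each other, so begin with calmodulin loading. At equilibrium, each calcium binding step multiplies the preceding population by Ki·c, where Ki is its association constant and c is free calcium. Dividing the last population by the sum gives the Adair-Klotz fraction:

f4 = K1K2K3K4c⁴ / (1 + K1c + K1K2c² + K1K2K3c³ + K1K2K3K4c⁴).

This expression misleads when calcium is limiting, below roughly 50 µM, and loading has only seconds to proceed. Predicted phosphorylation can then be around a hundredfold above that from a model following each lobe's kinetics.

Here, however, free calcium stays at 1 mM, far above either lobe's dissociation constants, and loading finishes before ATP arrives. The fourth-power term dominates, f4 is essentially one, and the equilibrium calculation holds.

Take fully loaded calmodulin as M = 3 µM and total kinase as E = 0.5 µM. The complex B satisfies Kd·B = (M − B)(E − B), so

B = [S − √(S² − 4ME)]/2, where S = M + E + Kd.

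With nanomolar Kd, nearly all kinase is activated. She can fit her time course on that basis.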